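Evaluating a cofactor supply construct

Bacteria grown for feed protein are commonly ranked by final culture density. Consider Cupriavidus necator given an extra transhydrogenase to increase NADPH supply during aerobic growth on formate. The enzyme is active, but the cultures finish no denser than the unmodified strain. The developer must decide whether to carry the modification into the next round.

Regrow both strains with and without a tolerated antioxidant, using matched solvent and three clones each. Extra NADPH can raise reactive oxygen species enough to offset its benefit, which an unprotected comparison cannot reveal. Divide the protected modified-to-parent density ratio by the unprotected ratio. Retain the construct if this quotient and the protected ratio both clearly exceed one. Equal gains indicate general stress relief. The evidence comes from yeast, and findings differ among laboratories, so measure oxidant levels in your bacterium. If they remain high despite protection, the test settles nothing.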